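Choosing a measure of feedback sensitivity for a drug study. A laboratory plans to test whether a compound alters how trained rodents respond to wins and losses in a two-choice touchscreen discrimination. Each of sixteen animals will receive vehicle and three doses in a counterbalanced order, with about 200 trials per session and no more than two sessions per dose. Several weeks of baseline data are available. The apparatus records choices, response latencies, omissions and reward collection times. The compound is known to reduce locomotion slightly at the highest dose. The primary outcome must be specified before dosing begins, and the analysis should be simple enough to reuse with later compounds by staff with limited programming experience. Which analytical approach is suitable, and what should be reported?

Use win-stay and lose-shift probabilities, calculated per animal and dose. They are easy to script and reuse, whereas reinforcement-learning parameters would be noisy with at most 400 trials per dose. Name one as primary according to the compound's expected action, or test both with Holm correction if there is no prediction.

Win-stay is the proportion of rewarded trials followed by choosing the same stimulus, and lose-shift is the proportion of unrewarded trials followed by choosing the other. Define both by stimulus rather than screen side, pool the two sessions, and exclude correction trials and pairs interrupted by an omission.

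Check the baseline data before committing. At 90% rewarded, each dose provides only about 40 losses, and in a fixed, fully rewarded discrimination both measures largely restate accuracy. In that case, train the animals on a probabilistic version, typically 80:20 with reversals, before dosing. Running the planned analysis on baseline sessions with dummy dose labels will also show how large an effect sixteen animals can detect.

Disengaged runs on one side can supply many of a trained animal's losses, so a dose that reduces engagement could appear to change loss sensitivity. How much this matters on touchscreens is uncertain, so plot side repetition against consecutive errors at baseline and each dose. If it rises at baseline, have someone script a hidden Markov model of choices (GLM-HMM) to label engagement, validate it by simulation, and prespecify engaged trials as primary. Report pooled results and time disengaged alongside.

Analyse the proportions by repeated-measures ANOVA with dose as the factor, followed by Dunnett-adjusted comparisons with vehicle. A mixed-effects logistic regression is better if trial counts become very uneven or sessions are missing, provided someone can maintain it.

The report should include:

- Each dose's difference from vehicle in percentage points, with 95% confidence intervals and individual animals plotted.
- The numbers of wins and losses behind each estimate, with a prespecified minimum, such as 20.
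- Accuracy, side bias and overall stay probability, since more win-stay with less lose-shift can simply mean perseveration.
- Trials completed, omissions, and median response and reward collection latencies, to reveal motor or motivational effects.

An effect at doses that leave latencies, omissions and one-sided runs unchanged is the most convincing result. One confined to the highest dose needs caution, so prespecify a repeat of the analysis without that dose. A single script that reads the raw export and produces the same summary and plots will serve for later compounds.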